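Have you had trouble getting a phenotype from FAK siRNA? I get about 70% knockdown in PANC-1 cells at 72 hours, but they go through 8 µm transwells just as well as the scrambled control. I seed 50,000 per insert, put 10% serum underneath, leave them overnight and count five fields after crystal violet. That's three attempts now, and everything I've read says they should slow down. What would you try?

My best bet is that overnight migration toward 10% serum is saturating the assay, although the remaining 30% of FAK may also be enough. I'd try these in order:

1. Serum-starve overnight, seed 25,000 cells and compare 6, 12 and 18 hours. Coat the underside with 10 µg/mL collagen I or fibronectin and use 0 to 1% serum below, which makes migration more integrin dependent. Count whole membranes in triplicate.
2. Blot pY397 FAK on assay day. If substantial signal remains, try two independent siRNAs or a second transfection.
3. Run 1 µM defactinib alongside, checking viability. It also inhibits PYK2, so slowing with drug alone suggests residual FAK or PYK2 compensation.

If pY397 disappears and they still migrate, try Matrigel invasion, which may depend more on FAK.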